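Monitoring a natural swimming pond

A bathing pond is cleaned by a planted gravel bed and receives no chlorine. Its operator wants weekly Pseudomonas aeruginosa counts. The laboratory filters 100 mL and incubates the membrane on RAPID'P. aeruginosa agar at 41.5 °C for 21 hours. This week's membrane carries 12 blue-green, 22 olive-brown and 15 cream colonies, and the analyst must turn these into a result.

Such mixed plates arise because filtration collects the pond's abundant flora along with the target. Some of these organisms grow on a membrane although they cannot grow on the agar itself. Meanwhile, P. aeruginosa often develops a brown tinge, so counting only blue-green colonies can miss more than half of it.

Treat every blue, green, brown or mixed-shade colony as presumptive, giving 34 here. Streak each directly on fresh RAPID'P. aeruginosa agar, at most eight to a plate, and incubate at 41.5 °C for 21 ± 3 hours. Then calculate:

Count per 100 mL = colonies regrowing with a target colour × 100 / mL filtered.

Nearly all true P. aeruginosa regrow, so this inexpensive step mainly removes false positives. Allow for losing around one pick in seven from ponds, or one in four from treated effluent, where even pure blue or green colonies are usually other species.

Evidence for naturally contaminated ponds is thin. Check locally by streaking every colony from several membranes on both selective and non-selective agar, then identifying them all, including those that fail.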